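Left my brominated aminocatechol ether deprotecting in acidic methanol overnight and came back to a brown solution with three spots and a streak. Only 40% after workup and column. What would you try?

I'd repeat it under nitrogen, stop as soon as the starting material has gone, and skip the column if possible. The brown colour and streak point to oxidation, which aminocatechol derivatives undergo very readily once a phenol is free.

Try 50 to 100 mg in degassed methanol at room temperature, checking at 15 minutes and then every half hour. About 1 M HCl suits some isomers, but can replace bromine with hydrogen or chlorine, particularly ortho to the amine and para to the new hydroxyl. For that pattern, try HBr, so that any bromine released can regenerate product: slowly add 4 equivalents of acetyl bromide to the substrate in dry methanol at −60 °C, and warm after 30 minutes.

THP usually comes off within an hour, while MOM may need up to 12 hours. Concentrate cold and precipitate the salt with ether or MTBE, since it resists air much better. If you need the free base, neutralise cold to pH 6 to 7 with some ascorbate present, extract at once and use it that day.

LC-MS of the crude, or of your saved column fractions, is the quickest way to identify the other spots:

- Peaks 2 mass units below the product or near twice its mass suggest oxidation, especially if the colour fades with dithionite. The changes above should deal with that.

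- A peak 78 lower without the bromine doublet means debromination, sometimes with dibromide formed alongside. One 44 lower with a 3:1 pattern is the aryl chloride. For either, try HBr and exclude chloride.

- Remaining starting material may mean the amine consumed a catalytic charge of acid. Add more acid instead of leaving it longer.

- If the group is MOM or methylenedioxy, peaks 12 higher or methylene-bridged dimers point to released formaldehyde. Run more dilute, but avoid electron-rich scavengers such as 1,3-dimethoxybenzene, which could capture bromine.

Run a two-dimensional TLC too, because spots off the diagonal mean silica is causing some of the damage. In that case, use a quick C18 column with acidic eluent.

If it still darkens, keep the protecting group on through the next step, or acylate the amine first if your route allows it.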